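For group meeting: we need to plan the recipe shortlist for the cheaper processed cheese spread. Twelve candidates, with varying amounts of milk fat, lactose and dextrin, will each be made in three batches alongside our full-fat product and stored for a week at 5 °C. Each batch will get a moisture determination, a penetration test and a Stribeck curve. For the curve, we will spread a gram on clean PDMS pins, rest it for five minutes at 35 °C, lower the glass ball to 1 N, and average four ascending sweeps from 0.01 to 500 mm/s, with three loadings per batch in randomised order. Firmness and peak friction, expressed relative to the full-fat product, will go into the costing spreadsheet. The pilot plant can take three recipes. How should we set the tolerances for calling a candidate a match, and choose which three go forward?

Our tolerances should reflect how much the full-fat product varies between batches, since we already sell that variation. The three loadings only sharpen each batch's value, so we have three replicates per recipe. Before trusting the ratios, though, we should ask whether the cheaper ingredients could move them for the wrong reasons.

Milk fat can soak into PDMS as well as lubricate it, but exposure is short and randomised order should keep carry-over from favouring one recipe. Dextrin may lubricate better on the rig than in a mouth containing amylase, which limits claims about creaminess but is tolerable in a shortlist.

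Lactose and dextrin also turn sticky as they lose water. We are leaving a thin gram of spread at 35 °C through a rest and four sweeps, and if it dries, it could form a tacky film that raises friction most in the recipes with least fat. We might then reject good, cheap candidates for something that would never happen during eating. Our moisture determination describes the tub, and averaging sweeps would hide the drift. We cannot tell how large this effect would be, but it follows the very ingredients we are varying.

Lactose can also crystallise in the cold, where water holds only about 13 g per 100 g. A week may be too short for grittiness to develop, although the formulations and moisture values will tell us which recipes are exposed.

A humidified cover and excluding candidates above that lactose level will address those two risks. Would four sweeps then be four measurements of the same material? Only the first starts with intact spread, while the others meet an emulsion already rubbed at up to 500 mm/s. If that releases fat onto the PDMS, friction could fall, and by different amounts in recipes that stabilise their droplets differently. Dividing by the full-fat value would not cancel this, and a poor candidate might pass because the reference had become more slippery or because both had oiled the pins. We cannot predict the size, but avoiding it takes no extra runs.

The spreadsheet will therefore use first-sweep peaks, averaged over the three fresh loadings per batch, with sweeps two to four kept apart. A provisional match will have that peak and mean firmness both within two between-batch standard deviations of the full-fat product. The three cheapest matches go forward, and clearly labelled near misses fill any empty places.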